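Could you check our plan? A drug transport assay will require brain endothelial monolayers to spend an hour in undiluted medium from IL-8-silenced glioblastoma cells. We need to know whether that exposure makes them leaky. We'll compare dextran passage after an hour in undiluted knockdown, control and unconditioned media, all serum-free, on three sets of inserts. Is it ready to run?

Most people would first ask about serum altering the barrier, but none of your media contains any.

More interesting is that you're viewing a partial depletion through one strong stimulus. When a response is at its ceiling, much of the input can go without any visible change. Full-strength tumour medium can hide an IL-8 knockdown, probably because the remaining ligand and other factors suffice.

That may well happen here, and would matter if you were asking how much IL-8 contributes. But you want to know whether this particular medium opens the barrier at the strength your assay requires. If it does, your monolayers will leak, saturated or not. Run it undiluted as planned, and judge it against the unconditioned medium.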